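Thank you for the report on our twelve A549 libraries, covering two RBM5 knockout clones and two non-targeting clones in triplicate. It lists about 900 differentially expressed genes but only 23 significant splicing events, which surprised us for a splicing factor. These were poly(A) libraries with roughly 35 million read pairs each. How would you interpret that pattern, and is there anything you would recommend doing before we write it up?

The likeliest interpretation is that RBM5 loss has a selective effect on splicing, while differences between clones inflate the expression list. RBM5 regulates a limited set of exons and overlaps functionally with RBM10, so 23 events is plausible. Your depth is also good for expression but modest for splicing, so that count probably misses smaller changes.

Before writing up, I would recommend the following, in order.

1. Check consistency between clones. Triplicates measure culture variation, leaving only two independent clones per genotype. Compare the two controls with each other, which is the quickest test: hundreds of differences would indicate substantial clonal variation. Then rerun with counts summed per clone, and emphasise genes for which both knockouts differ from both controls.

2. Confirm complete knockout and normal RBM5 levels in the controls. Inspect reads around the edit for in-frame exon skipping, and blot with an antibody recognising a region downstream of it. Include both controls and a dilution series of parental A549 lysate. Selected control clones can express much less of a protein than their parent, though how often is unknown, and then only the most sensitive exons may differ from the knockout. If yours are low, compare splicing in parental cells too. Check RBM10 and RBM6 for compensation as well.

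3. Assess splicing sensitivity. Count the events with at least 20 junction reads per sample, and look for consistent inclusion changes above ten percentage points that miss significance. If there are many with thin coverage, resequencing the existing libraries to 80 to 100 million pairs is worthwhile. If well-covered exons barely move, more depth will add little. LeafCutter or MAJIQ can also reveal unannotated events.

4. Validate five to ten events by RT-PCR, along with several known RBM5 targets. Ideally, re-express RBM5 at the parental level or deplete it with two siRNAs for 72 hours in parental cells, and test several expression changes alongside. This best separates RBM5 effects from clonal history and adaptation.

Some misspliced transcripts may be destroyed by nonsense-mediated decay and appear only as downregulated genes. For promising candidates, four to six hours of cycloheximide followed by RT-PCR can expose them.

If the checks hold, report a small set of reproducible RBM5-dependent events at this depth, without implying that the 900 genes are direct targets. If RBM5 in the controls is low or unmeasured, say that a wider role at normal levels remains possible.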